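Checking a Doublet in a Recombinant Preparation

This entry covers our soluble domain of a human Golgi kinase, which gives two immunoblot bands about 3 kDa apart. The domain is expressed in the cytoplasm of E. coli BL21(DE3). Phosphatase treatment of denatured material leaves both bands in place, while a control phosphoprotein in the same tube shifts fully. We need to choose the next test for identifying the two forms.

Close bands arise when modification or a difference in length alters migration. On N-glycoproteins, phosphatase may merge them only after deglycosylation. This host adds no N-glycans, so the ordinary reading holds.

1. Skip PNGase F, because it has nothing to remove.
2. Treat phosphorylation as an unlikely cause of the gap, because active enzyme left the denatured pair unchanged. Resistant phosphate, or phosphate that causes no shift, could still be present.
3. Submit the preparation for intact mass analysis, because cleavage and alternative initiation are now the better candidates.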